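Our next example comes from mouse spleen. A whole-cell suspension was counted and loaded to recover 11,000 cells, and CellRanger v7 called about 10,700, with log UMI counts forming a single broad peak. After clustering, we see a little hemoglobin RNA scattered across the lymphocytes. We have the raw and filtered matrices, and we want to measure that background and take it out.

Before using SoupX, ask what it is being told to treat as a cell. Sometimes CellRanger calls thousands more barcodes than the loading predicts, and they pile up in a separate low-UMI peak. Those are probably empty droplets or damaged cells, and they can inflate the contamination estimate severalfold. That is when you would use `--force-cells` about 20% above expected recovery and trim the remaining low peak.

Now look at our numbers. We aimed for 11,000, got slightly fewer, and have just one peak. There is no surplus to remove. Forcing the count upward would only bring in barcodes that were already rejected.

So we keep the automatic calls and proceed normally. Give SoupX the filtered matrix, the cluster labels and the entire raw matrix, from which it learns the ambient profile. Run `autoEstCont` and look at the answer, remembering that whole-cell preparations commonly fall between zero and ten percent. If it is reasonable, run `adjustCounts`. Then check that hemoglobin has faded from the lymphocytes while their own markers remain.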